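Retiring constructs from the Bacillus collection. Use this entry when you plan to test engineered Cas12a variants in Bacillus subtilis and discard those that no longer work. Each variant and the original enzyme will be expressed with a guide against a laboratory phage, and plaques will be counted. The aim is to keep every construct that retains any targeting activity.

Full plaquing can conceal interference: in E. coli type I-E, a weakened, unprotective variant can still cut plasmid transformation about tenfold. For Cas12a, treat full plaquing as unresolved.

1. Prepare empty, protospacer-and-PAM target, and targeting-abolishing point-mutant plasmids, to separate targeting from competence and insert effects.
2. Transform each separately into induced variant and parent, at least three times, for reproducible colonies per microgram.
3. Confirm that the parent restricts the target and the point mutant matches empty vector, since this system is different.
4. Keep every variant with a target-only drop, because it still interferes.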